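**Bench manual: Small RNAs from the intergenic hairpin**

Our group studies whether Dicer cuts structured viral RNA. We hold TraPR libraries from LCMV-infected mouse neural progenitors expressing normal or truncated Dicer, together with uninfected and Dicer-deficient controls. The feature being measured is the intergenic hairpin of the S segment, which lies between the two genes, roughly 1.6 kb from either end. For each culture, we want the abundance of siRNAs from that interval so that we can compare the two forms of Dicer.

A hasty result that discarded G-starting reads as LCMV background would undercount this hairpin's products. The background worth separating consists of fragments that begin at a segment terminus and carry a non-templated 5′ G. They appear largely Dicer-independent, pass through TraPR, and spread from 20 nt into the siRNA window, so they matter when a count includes the segment ends. Our interval is about 1.6 kb from those ends, far beyond the reach of such short reads. Use the ordinary count by size.

1. Trim adapters and keep reads of 18–32 nt. This range is wide enough to show whether a peak rises above neighboring lengths.
2. Map to the mouse genome and both viral segments together, with splicing disabled, and count each read once. A combined reference helps keep host reads from being assigned to the virus.
3. Select reads lying within the annotated intergenic interval. Use identical coordinates for all cultures so that the counts are comparable.
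4. Count all 21–23-nt reads on both strands, regardless of their first nucleotide. Terminal fragments cannot contribute, so there is nothing to subtract for them.
5. Calculate 1,000,000 × that count ÷ host miRNA reads for the two Dicer-expressing lines. This adjusts for the amount of small RNA sequenced.
6. Plot read lengths for each strand and inspect the most abundant reads. A peak near 22 nt supports dicing, whereas a broad spread suggests degradation.
7. Examine the controls. Uninfected cultures should give almost no reads here, and a true Dicer peak should fade in deficient cells. Compare the shapes of those profiles, because losing Dicer also depletes the miRNA denominator.
8. Report each replicate as a value for the intergenic hairpin alone. If no peak appears, label the value as candidate siRNA-sized reads, since length does not establish origin.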